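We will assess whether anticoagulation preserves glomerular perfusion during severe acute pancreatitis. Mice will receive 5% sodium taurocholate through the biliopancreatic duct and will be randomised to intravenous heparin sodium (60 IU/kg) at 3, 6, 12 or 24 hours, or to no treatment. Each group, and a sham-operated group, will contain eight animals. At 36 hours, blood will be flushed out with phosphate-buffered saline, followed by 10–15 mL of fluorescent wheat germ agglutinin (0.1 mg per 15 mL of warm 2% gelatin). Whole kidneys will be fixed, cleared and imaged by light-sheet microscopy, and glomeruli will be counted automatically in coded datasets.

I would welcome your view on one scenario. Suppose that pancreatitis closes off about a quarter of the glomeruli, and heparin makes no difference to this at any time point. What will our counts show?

I first wonder whether heparin could alter the labelling. A 25 g mouse receives 1.5 IU, roughly 10 µg. With a half-life of around an hour or less, even the latest dose has had twelve half-lives to clear, leaving nanograms before the flush. Against 70–100 µg of lectin, that is negligible.

Could the lectin run out? If each kidney receives roughly 5–10% of the perfusate, it gets several micrograms, or about 10¹⁴ molecules. Shared among roughly 14,000 glomeruli, that offers billions apiece. Even modest capture should make open tufts bright, and at around 70 µm across they are easily resolved.

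Then I ask whether closed glomeruli could be counted anyway. Each open tuft receives roughly 50 nL, hundreds of times its own volume, so a partly obstructed one may still stain. A truly closed one receives almost none, and diffusion through setting gelatin should add little. The flush could reopen vessels held shut only by tone or low pressure, but is unlikely to clear fibrin plugs. Those effects would shrink the deficit if closure were partial or merely functional, but I take your scenario to mean persistent obstruction.

I therefore expect untreated pancreatitis and all four heparin groups to show about 75% of the sham count, roughly 10,500 per kidney if shams give 14,000, with no trend across treatment times. Because the count covers whole kidneys, swelling will not dilute it. The missing quarter represents glomeruli the perfusate could not reach, and the counts would correctly show no benefit from this heparin regimen.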